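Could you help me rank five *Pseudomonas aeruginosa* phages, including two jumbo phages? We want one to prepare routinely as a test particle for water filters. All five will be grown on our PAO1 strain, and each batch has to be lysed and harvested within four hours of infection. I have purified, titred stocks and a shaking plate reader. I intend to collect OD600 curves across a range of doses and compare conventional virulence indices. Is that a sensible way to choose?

Yes, use the conventional index. It can mislead in a host range screen, because some *P. aeruginosa* jumbo phages lyse only after the uninfected culture has reached stationary phase, where the calculation ends. Your four-hour harvest makes rapid lysis the very property you need. A phage that takes most of a day deserves a low rank here.

1. Grow PAO1 in the medium and at the temperature you will use for batches. Adjust the growing culture to OD600 0.1 and dispense 200 µL per well.
2. Prepare tenfold dilutions of each phage to cover multiplicities of infection (MOI) from 1 down to 10⁻⁷. Add equal volumes to triplicate wells. Include medium blanks and uninfected wells that receive buffer.
3. Incubate with shaking and read OD600 every 15 minutes until the uninfected wells have clearly levelled off. Take the onset of their stationary phase as the integration limit for all candidates.
4. Subtract the blanks and calculate each curve's area from infection to that limit with the trapezoid rule.
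5. At each dose, calculate local virulence as 1 − (infected area ÷ uninfected area). Values near zero mean little suppression within the window, while values near one mean early, strong suppression.
6. Plot local virulence against log₁₀ MOI. Divide the area under this plot by its maximum possible area, which is 7 for this dose range. The result is the virulence index. Keep the range identical for all five so that the values are comparable.
7. Check that the leading candidates clear the culture within four hours at a dose you can afford. Titre a small batch of each at harvest time, since optical density doesn't measure yield.

You don't need a longer integration for this decision. Choose the highest-ranking phage that gives you enough particles by the deadline.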